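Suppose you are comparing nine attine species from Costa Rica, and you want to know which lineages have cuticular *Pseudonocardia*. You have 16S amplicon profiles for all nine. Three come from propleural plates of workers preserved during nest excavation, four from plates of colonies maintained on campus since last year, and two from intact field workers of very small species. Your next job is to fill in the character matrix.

Score only the three species with field plates, and enter question marks for the other six.

Why give up so much? A year on campus is long enough for ants to gain Actinobacteria that their wild relatives lack, *Pseudonocardia* included, and plentiful reads do not make a strain native. The fidelity of captive *Acromyrmex* to its strains vouches for no other genus. As for your intact workers, their signal may be intestinal. Gut and cuticular forms share a 97% 16S cluster, so the match gives you no location.

To replace the question marks, visit several colonies per species and preserve both foragers and newly emerged workers on the spot, since loads change with age. Sequence plates and guts apart, without culturing, and give cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria their own columns. Consistently positive field plates earn a one. Adequately sampled negative plates earn a zero, whatever the campus ants carry.

With n independent colonies all negative and reliable detection, the 95% upper bound on prevalence is 1 − 0.05^(1/n). Five colonies still allow about 45%, so report n beside every zero.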